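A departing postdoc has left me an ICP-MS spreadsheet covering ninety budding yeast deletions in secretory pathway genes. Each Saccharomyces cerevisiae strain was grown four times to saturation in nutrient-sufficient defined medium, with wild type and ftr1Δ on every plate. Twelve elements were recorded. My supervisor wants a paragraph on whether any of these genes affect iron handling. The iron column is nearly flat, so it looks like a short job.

Total iron can stay normal in nourished yeast whose high-affinity uptake is broken, with molybdenum rising instead. Copper, cobalt, manganese and zinc need not budge either. I cannot write a negative conclusion from that column.

I will look at Mo in the ftr1Δ wells first. The Mo-only behavior is poorly established beyond one set of synthetic-medium conditions, so those wells tell me whether it is usable here. If it is, I will adjust for biomass and plate, subtract the wild-type median from each value, and divide by the robust standard deviation. Scores beyond +3.5 for Mo make my shortlist. So do scores beyond −3.5 for Fe or Cu, since uptake defects sometimes show up directly.

For high-Mo strains, iron deficiency comes first, including failed copper delivery to the uptake machinery. Faulty mitochondria come second, particularly where K and Mn are down. I will propose chelator plates, an iron-regulon reporter, iron and copper rescue, and glycerol growth tests. My paragraph must also say that unchanged Mo does not exclude a role in iron handling.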